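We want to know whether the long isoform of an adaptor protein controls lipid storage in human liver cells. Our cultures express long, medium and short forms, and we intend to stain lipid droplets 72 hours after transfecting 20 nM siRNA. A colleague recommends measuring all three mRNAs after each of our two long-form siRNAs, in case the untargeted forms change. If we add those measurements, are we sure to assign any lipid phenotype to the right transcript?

No. They will show whether the knockdown is selective at the mRNA level, but cannot alone prove what caused the phenotype. You still need them. In cultured mammary epithelial cells, an siRNA matching one isoform can reproducibly raise or lower the others, generally by less than the target changes. Checking the target alone can therefore misstate the ratio and credit the wrong transcript. The cause is unknown, and in your liver cells this is a risk to test.

1. Validate primers for each of the three forms and for a region they share.

2. Transfect each siRNA separately at 20 nM, alongside non-targeting and mock controls. Make three independent transfections.

3. Harvest at 72 hours, matching the staining, and run every assay in technical triplicate. Normalize to stable reference genes and compare with the controls.

4. Classify each siRNA. If medium and short stay within control variation, the mRNA knockdown is selective under these conditions. If they drop as far as long, treat it as whole-gene knockdown. If they rise, or drop less, report a skewed ratio.

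5. If the siblings move alike with every siRNA, suspect a response to losing the long form, and try rescue or depletion without RNAi. If they move differently, suspect off-target effects, and first try a lower dose, more siRNAs or seed-matched controls.

6. Expand to four long-form siRNAs if you can, profiling each. Two can agree on a phenotype that others fail to reproduce. Four is practical, though not proven sufficient.

7. Compare lipid staining after long, medium and short knockdowns, a whole-gene pool and the non-targeting control, all at one dose. This can expose isoform-specific phenotypes, but does not separate target loss from sibling shifts.

Add the measurements, and if either sibling moves, keep that change in your conclusion as a possible cause of the lipid phenotype.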